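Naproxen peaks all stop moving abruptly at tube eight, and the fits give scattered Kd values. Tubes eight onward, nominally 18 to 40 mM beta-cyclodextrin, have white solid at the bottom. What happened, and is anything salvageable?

You almost certainly reached the solubility limit of beta-cyclodextrin, about 16 mM in water at 25 °C and somewhat lower in D2O. From tube eight onward the dissolved concentration stayed constant, so the peaks stopped moving and the fit mistook that for saturation. The first seven tubes are probably fine.

1. Refit tubes one to seven, provided they are clear, with one shared Kd across all peaks and a 1:1 model that allows for ligand depletion. Expect roughly a millimolar to a few millimolar, in which case these tubes may cover most of the curve.
2. Check how they were made. If they came from a cloudy stock or one nominally above the limit, measure their actual cyclodextrin concentrations by integrating against naproxen in a fully relaxed spectrum.
3. If the fit is still poor, compare naproxen integrals across the tubes. A drop means drug or complex has also precipitated, so exclude those points. Check the pH too, since ionisation changes both the shifts and the affinity.

If too few points remain on the bend, make four or five more tubes between 0.5 and 8 mM from a clear 10 mM stock, keeping naproxen and buffer constant. Warming the cloudy tubes won't rescue them, because Kd changes with temperature and the solid will return on cooling.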